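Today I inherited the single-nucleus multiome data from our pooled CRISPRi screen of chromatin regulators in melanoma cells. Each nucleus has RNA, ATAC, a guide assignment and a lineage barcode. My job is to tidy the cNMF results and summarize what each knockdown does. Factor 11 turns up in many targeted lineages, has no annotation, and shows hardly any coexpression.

I am tempted to delete it, but nuclei that each derepress different genes could produce exactly this. I need to know whether its top nuclei are unusually dissimilar and whether lineages using it are more dispersed. I'll compare both statistics with factors refitted after permuting each gene, then recheck at matched depth within targeted lineages. ATAC offers separate evidence, so I'll correlate every factor's lineage usage with peak entropy. If everything agrees, I'll call it a variability axis, allowing different genes in the repeat screen. Mixed results will leave it unresolved.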